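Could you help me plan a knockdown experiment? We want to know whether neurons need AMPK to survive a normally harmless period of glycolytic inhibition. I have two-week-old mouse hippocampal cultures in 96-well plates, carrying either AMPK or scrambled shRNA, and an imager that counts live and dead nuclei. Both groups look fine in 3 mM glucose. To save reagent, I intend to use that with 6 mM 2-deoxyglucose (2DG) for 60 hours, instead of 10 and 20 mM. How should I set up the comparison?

Your question depends on the treatment being harmless to control neurons, and I would not assume that of 3/6 mM. Although it preserves the proportions and uses less drug, reducing both sugars tends to increase death. Cells that look fine on 3 mM glucose can run short when 2DG is added. You could end up studying how the knockdown changes an already lethal insult. I would proceed in this order.

First, use scrambled-shRNA cultures at your actual density and well volume to test 10, 5 and 3 mM glucose alone for 60 hours. This shows whether low glucose contributes by itself.

Second, and most importantly, expose such cultures to 10/20, 5/10 and 3/6 mM glucose/2DG. Alongside each, run the same glucose with mannitol at the concentration of the omitted 2DG. I expect 10/20 to be safest, but the supporting evidence is slim and does not establish a cutoff for your plates.

Third, have the imager divide propidium iodide-positive nuclei by all Hoechst-positive nuclei. Subtract the matching mannitol value to obtain excess death, and do this for several independent dissections.

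Fourth, keep a mixture with no excess death and confirm that over a time course out to about 96 hours. If even 10/20 is harmful, try raising the glucose. Weakening the whole mixture is the wrong direction.

Fifth, measure NADH/NAD+ about two hours into treatment with precisely that medium. A decrease supports real inhibition, which can occur without any cell loss.

Finally, cross the two shRNAs with the selected mixture and its mannitol control. Within each dissection, calculate (knockdown with 2DG − knockdown with mannitol) − (scrambled with 2DG − scrambled with mannitol), using the dead fractions. A reliably positive value, with the scrambled difference near zero, supports a need for AMPK. Revisit the concentrations if you later alter seeding, volume, glial content or fuels such as pyruvate.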